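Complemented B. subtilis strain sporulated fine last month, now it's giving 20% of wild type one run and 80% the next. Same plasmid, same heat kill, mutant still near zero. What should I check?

Check plasmid retention first, because many B. subtilis plasmids are lost during the long growth to sporulation. Plate an unheated sample with and without antibiotic at harvest. If the poor runs have fewer resistant cells, start each run from a fresh selective streak of the frozen stock. If loss persists, or the plasmid has rearranged, integrate the gene at amyE.

Next, look at the raw counts. If wild type is also swinging, suspect medium, aeration or timing. Use one batch of fresh sporulation medium with its supplements newly added, fill flasks to a tenth of their volume, match starting densities, and sample at both 24 and 48 hours in case rescue is simply slower.

Run three colonies side by side, and compare spores per ml with phase-bright counts. Disagreement points to clumping, plating or germination.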